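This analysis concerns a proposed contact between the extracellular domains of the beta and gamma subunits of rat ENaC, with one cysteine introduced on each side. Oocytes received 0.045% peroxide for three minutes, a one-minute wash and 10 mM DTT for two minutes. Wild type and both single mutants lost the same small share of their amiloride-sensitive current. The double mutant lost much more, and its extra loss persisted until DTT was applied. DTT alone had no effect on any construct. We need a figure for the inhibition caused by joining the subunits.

We will use the peroxide recordings and normalize the double mutant to wild type. That calculation overstates a link's effect when peroxide also inhibits through an unpaired engineered cysteine, which shows up as a single mutant losing more current than wild type and failing to regain it in DTT. Here both single mutants match wild type, so wild type represents the background adequately and there is no reason to repeat the work with another reagent such as copper.

For each oocyte, we will divide the amiloride-sensitive current after peroxide by its starting value to obtain R. We will average R within each construct and calculate inhibition as 1 − R_double / R_wildtype, with a confidence interval that includes the uncertainty in both means. The fuller expression for the background, R_single1 × R_single2 / R_wildtype, reduces to R_wildtype in this case.

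The figure will show all four constructs through washout and DTT recovery. We will describe the result as inhibition of whole-cell current, since the fraction of channels that became linked is unknown.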